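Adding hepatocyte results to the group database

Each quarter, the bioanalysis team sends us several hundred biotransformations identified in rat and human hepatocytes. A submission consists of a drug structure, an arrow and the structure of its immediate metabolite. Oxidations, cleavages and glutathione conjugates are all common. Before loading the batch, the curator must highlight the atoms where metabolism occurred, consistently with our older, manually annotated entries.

1. Use maximum common substructure (MCS) alignment, or LocalMapper, which performs similarly. Do not substitute RXNMapper. With co-reactants omitted, expect about a third of its raw labels to be only partly right, probably because it reassigns existing atoms to added groups.
2. Standardise charges and tautomers so that drawing differences do not become sites.
3. Identify glutathione conjugates first and highlight the atom receiving sulfur, because shifting bond orders can defeat containment tests.
4. Sort the rest by size and containment. For additions, highlight the atom gaining a neighbour. For losses, highlight the departing carbon, or the retained neighbour if a heteroatom leaves. For ester hydrolysis, highlight the carbonyl carbon. These conventions capture where reactions start.
5. Review entries fitting neither class manually, since automatic labels are weakest there.
6. Include symmetry-equivalent atoms, which are indistinguishable, and save the rule used for tracing errors.
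7. Test against older entries, because the mapper ranking has limited support. Tally exact, partial and neighbour-only agreement separately, since counting any overlap can favour the worse mapper.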